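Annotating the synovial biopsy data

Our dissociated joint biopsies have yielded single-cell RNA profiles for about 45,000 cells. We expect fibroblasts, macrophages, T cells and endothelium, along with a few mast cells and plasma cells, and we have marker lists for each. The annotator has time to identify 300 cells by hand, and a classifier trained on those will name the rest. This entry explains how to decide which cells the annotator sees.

1. Filter doublets first, so that you can afford to label very ambiguous cells.
2. Label about 20 starters, rotating through the expected types and taking the unused cell with the highest mean marker expression. Random starters cover fewer types.
3. Fit a random forest to about 20 principal components. It usually chooses better cells than logistic regression.
4. Score unlabeled cells by entropy, H = −Σ p log₂ p, summed over predicted type probabilities. Label the ten highest, refit, and continue to 300.
5. Do not drop to around the 75th percentile to dodge artifacts. On filtered data, expect that to train a worse classifier than random picking, while the top cells train a better one. The likely, untested reason is that a narrow band misses both the hardest cells and broad coverage. Reject suspicious cells individually instead.
6. Tally the types chosen, because an absent type resembling a labeled one may never score highly.

This ranking is unestablished with abundant doublets or unreliable labels. Given reference annotations, check held-out balanced accuracy against equally many random labels over about ten splits.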